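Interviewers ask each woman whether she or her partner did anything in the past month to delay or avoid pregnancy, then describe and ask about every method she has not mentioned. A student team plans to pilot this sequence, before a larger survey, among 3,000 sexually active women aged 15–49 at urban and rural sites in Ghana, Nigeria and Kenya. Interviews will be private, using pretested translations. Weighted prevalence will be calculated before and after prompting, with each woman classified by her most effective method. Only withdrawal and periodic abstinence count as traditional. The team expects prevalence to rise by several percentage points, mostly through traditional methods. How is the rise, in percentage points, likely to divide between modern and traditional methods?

The rise depends on which methods go unmentioned at the first question and on how women are classified once those methods emerge.

Withdrawal and periodic abstinence are easily omitted because they may not be thought of as contraception. However, the opening question already asks about doing anything to avoid pregnancy and includes the partner, so it should capture some of this use. Privacy and pretested translations reduce concealment and misunderstanding, but they do not make spontaneous recall complete.

Modern methods can be omitted too. Injectables and implants are memorable, although a woman with an old implant may not feel she did anything last month. Condoms may be used occasionally or associated with infection, emergency pills are episodic, and lactational amenorrhea may be regarded simply as breastfeeding. Under the stated definition, these fall on the modern side, as does the Standard Days Method if recorded separately. Prompting therefore offers many routes into the modern category and only two into the traditional one.

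The classification also treats the two unequally. An apparent non-user who acknowledges only withdrawal adds to traditional prevalence, but one who acknowledges withdrawal and condoms adds only to modern prevalence. A modern user who adds periodic abstinence changes nothing. A traditional user who adds condoms or emergency pills leaves the traditional category and joins the modern one. Such combinations are natural, since couples who avoid fertile days often use a backup.

As a purely illustrative case, suppose prompting finds 3% of women newly reporting only traditional methods, 3% newly reporting a modern method, and 1% moving from traditional to modern. Modern prevalence rises four points and traditional prevalence two. The traditional rise could still be larger in proportion to its smaller baseline, but that is a different quantity.

The exact split is unmeasured and will probably vary by site, and evidence for large modern gains from prompting is mixed, but a mostly traditional rise should not be assumed. Both categories are likely to grow, with modern methods expected to contribute about as many percentage points as traditional methods, and quite possibly more.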